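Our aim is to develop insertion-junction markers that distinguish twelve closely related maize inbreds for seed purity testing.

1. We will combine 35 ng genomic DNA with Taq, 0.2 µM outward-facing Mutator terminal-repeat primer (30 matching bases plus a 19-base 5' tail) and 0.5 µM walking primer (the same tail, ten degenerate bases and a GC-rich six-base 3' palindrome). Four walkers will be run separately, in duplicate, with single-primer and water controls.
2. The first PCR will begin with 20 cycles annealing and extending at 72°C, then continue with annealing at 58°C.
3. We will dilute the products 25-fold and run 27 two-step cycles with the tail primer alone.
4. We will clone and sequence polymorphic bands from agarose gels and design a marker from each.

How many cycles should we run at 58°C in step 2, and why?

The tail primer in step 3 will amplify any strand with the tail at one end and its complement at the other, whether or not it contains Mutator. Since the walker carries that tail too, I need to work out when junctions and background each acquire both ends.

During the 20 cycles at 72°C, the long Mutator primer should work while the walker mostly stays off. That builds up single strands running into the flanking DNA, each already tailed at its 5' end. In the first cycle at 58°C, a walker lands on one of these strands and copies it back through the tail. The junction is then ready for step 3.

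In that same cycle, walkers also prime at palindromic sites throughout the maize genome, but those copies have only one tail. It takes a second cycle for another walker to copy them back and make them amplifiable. Those sites are numerous, but how often is any one of them actually primed? Ten degenerate bases make about a million variants, each at roughly 0.5 pM. Even allowing for partial matches, a walker should find a given site only rarely in one cycle. A junction pays that penalty once and starts with up to twenty copies, whereas background pays it twice and needs two facing sites close together. Completed junctions can also be copied by the abundant Mutator primer.

A second or third cycle should therefore capture more junctions at little cost. The risk comes with prolonged cycling, as strands made by the walker accumulate and become templates for further walkers. Step 3 cannot remove that background, and its 27 cycles should supply the yield anyway.

I would run three cycles at 58°C and then dilute. I would carry the walker-only control through both rounds, cutting back to one or two cycles if it gives bands, and check that each sequenced clone continues through the Mutator end into flanking DNA.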